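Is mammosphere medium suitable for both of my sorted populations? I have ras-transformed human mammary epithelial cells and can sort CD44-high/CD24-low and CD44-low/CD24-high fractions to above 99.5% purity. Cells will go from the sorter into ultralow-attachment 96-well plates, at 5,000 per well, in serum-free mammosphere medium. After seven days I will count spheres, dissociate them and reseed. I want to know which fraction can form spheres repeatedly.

Best answer: Mammosphere medium is the usual choice, and its flaw appears when people use it to expand sorted fractions on adherent plastic. Attached stem-like cells can then produce epithelial CD44-low/CD24-high cells within two weeks, while the sorted non-stem fraction dies. That job calls for supplemented medium with 10% serum, in which both attached fractions can keep their phenotypes for about a month.

Your cells, however, go directly into ultralow-attachment wells. There is no attached expansion, and survival and growth in suspension are exactly what you want to measure. Go ahead as planned.

Seed equal numbers of viable single cells, count spheres on day seven using one size threshold, then dissociate and reseed. Expect the CD44-high/CD24-low fraction to form spheres again and the other to give only tiny aggregates. Poor survival of non-stem cells is part of your readout.

Results vary between laboratories, so check how your own line behaves across independent sorts. Confirm that both fractions are viable at seeding and that the cells remain unattached.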